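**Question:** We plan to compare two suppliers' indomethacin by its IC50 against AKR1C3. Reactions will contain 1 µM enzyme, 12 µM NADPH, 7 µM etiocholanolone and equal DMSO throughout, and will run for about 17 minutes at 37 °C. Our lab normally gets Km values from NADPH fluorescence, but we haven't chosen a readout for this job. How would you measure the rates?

**Best answer:** Most people would ask about solvent inhibition, but your matched DMSO covers that. I'm more concerned that the test compound shares a well with an indirect, slowly changing signal. A treatment that disturbs how a signal arises will seem to change the process behind it. The calcium chelator BAPTA-AM, for instance, stops a marker protein gathering at damaged membranes in macrophages, so the membranes look protected.

Your treatment, indomethacin, dims NADPH fluorescence while flattening an already shallow slope. Enzyme-free blanks can then fade faster than reactions. Subtraction gives activities from below zero to far above 100%, and you might blame a supplier.

A good fluorescence Km is no assurance here, and recalibrating NADPH at each dose cannot turn a negative rate positive. Measure the product. Stop reactions at about 1000 seconds with 200 µL cold acetonitrile, having checked that formation is still linear. Add methyltestosterone as internal standard, extract, derivatise and quantify the diol by GC-MS. Fit each supplier's curve relative to uninhibited controls.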